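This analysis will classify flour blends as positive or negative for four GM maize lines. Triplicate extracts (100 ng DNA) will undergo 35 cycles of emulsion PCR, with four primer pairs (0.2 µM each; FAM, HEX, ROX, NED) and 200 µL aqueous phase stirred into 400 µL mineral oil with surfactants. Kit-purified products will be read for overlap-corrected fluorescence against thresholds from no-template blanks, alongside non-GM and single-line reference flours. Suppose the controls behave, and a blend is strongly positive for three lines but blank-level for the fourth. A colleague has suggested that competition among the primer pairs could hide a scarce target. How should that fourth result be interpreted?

Competition could hide the fourth line if its target had to share polymerase and nucleotides with three abundant targets. That can happen in an ordinary multiplex tube, where the dominant products drive the reaction to plateau before a scarce one has accumulated. The question is whether the targets share a reaction volume here.

A haploid maize genome weighs roughly 2.5 pg, so 100 ng contains about 40,000 genome copies. Even three abundant GM targets would total only around 100,000 molecules. Stirring 200 µL into oil gives droplets of the order of a few to ten micrometres across, which means roughly hundreds of millions to billions of compartments. Droplets therefore outnumber targets by thousands to one. Almost every copy of the fourth target will amplify alone, with its own supply of reagents, however plentiful the other three are. Uneven droplet sizes or modest coalescence would not use up that margin.

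All four primer pairs are still present in every droplet, so they could interfere with each other directly. However, the single-line reference is amplified with the same primer mixture, and its positive result shows that the fourth pair works in that company. The three strong signals show that the blend's DNA is amplifiable, while the clean non-GM control and overlap correction support the channel assignments. There is consequently no reason to repeat the fourth assay separately on account of competition.

As with any negative, the result applies down to the assay's detection limit, and the abundance of the other lines should not appreciably raise that limit. With all three extracts at blank level, the blend will be reported as positive for the three lines and negative for the fourth, meaning that it was not detected.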